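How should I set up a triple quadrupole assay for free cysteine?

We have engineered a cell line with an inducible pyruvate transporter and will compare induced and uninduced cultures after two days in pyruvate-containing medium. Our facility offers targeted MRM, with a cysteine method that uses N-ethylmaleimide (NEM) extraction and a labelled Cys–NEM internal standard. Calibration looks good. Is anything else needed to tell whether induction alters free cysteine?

Your detector sees whatever cysteine NEM has collected in the tube, including molecules released from the reversible cysteine–pyruvate adduct, 2MTDC. If induction raises intracellular pyruvate, cysteine can shift into that adduct while Cys–NEM stays level. Neither MRM selectivity nor your internal standard can correct this.

Add an extraction in 80% methanol alone and target 1DC and 3GC. Cells make these permanent cysteine–triose phosphate products before you harvest, so they can stand in for the free pool.

React 2.5 mM labelled cysteine with 1 mM dihydroxyacetone phosphate or glyceraldehyde-3-phosphate for an hour at 37°C, then quench with ten volumes of methanolic NEM extraction solvent. Use these standards to optimise transitions, allowing for the label; the unlabelled positive-mode precursor is m/z 194.0. Confirm HILIC retention, because carboxyethylcysteine is isomeric. Compare peak ratios to the standards at matched cell volume, and look for increased 2MTDC in unspiked aliquots.

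Check whether induction changes triose phosphates or conjugate export, and report only fold changes. The approach is lightly tested, so make sure erastin lowers both signals in your line.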